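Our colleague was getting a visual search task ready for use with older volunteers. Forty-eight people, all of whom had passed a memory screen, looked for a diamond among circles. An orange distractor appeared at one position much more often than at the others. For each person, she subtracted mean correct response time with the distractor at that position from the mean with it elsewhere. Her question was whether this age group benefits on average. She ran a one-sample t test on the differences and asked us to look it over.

The analysis is sound. These differences become troublesome when they are correlated with another ability, such as memory. Easily captured people have more to suppress, so that use calls for adjusting for capture, measured against distractor-absent trials, and rechecking reliability without bivariate outliers. Here, however, the memory screen only decided who took part, and the claim concerns the group mean. An average benefit can be well established even when the scores rank individuals poorly. She should keep her test and report the mean difference in milliseconds with its confidence interval.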